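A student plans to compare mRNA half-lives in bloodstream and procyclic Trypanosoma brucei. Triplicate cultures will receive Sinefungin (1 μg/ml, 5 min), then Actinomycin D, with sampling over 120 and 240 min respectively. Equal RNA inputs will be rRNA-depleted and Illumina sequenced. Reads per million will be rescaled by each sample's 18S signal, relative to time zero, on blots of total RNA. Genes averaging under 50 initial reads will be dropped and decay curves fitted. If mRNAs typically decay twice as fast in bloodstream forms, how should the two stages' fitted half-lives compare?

Let's follow one mRNA through. Sinefungin blocks trans-splicing and actinomycin D stops transcription, so from then on we mostly watch it disappear. Its neighbours disappear too, while rRNA stays nearly intact. Equal total RNA inputs therefore still contain the decay information, because late samples hold less mRNA. Once we remove the rRNA and convert to reads per million, we keep only each message's share of the survivors.

We might worry about library bias or sparse late counts. A constant gene-specific bias cancels against time zero, and low counts mainly blur weak, unstable transcripts, so neither should erase a general twofold difference.

The rescaling matters far more, since it must restore the overall loss of mRNA. But 18S is stable, and total RNA is mostly rRNA, so our factor stays near one. If 90% of all mRNA vanishes, a transcript that also fell by 90% looks unchanged. We end up fitting each gene's decay rate minus that of the surviving pool. Average messages look roughly flat, stable ones rise, and unstable ones fall too slowly.

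So we won't recover valid half-lives that are typically half as long in bloodstream forms. Both stages will give inflated, infinite or negative values. The fastest-decaying genes may retain a roughly twofold ratio, but both half-lives will be too long. We should probe the blots for the spliced leader, which every mature mRNA carries, quantify the smear excluding the small SL precursor RNA, and use 18S only to correct loading. Multiplying reads per million by that ratio, relative to time zero, should recover the twofold difference.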